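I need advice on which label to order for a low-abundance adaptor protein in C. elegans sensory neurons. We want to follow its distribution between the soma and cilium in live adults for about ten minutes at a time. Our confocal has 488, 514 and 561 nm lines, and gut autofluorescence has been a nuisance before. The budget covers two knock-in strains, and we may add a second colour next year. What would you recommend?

I'd order an mNeonGreen knock-in and image it at 514 nm. It is bright, and that line excites much less gut autofluorescence than 488 nm, which matters for a scarce protein.

1. Make the first strain with a flexible linker at whichever terminus is shared by your isoforms and furthest from known binding motifs.
2. Use the second for monomeric EYFP (A206K) at the same site. It also suits 514 nm, though it is dimmer and bleaches faster. mNeonGreen alone can form foci in neuronal cell bodies, faintly even at single copy, whereas monomeric EYFP stays diffuse. Whether a scarce knock-in would do this is uncertain, so trust somatic puncta only if both strains show them and a matched tag-only control doesn't. If you can't tell which terminus is safe, you could tag the other end instead, but that won't rule out these foci.
3. Next year, add mScarlet-I at 561 nm on the more abundant partner or a ciliary marker, and scan sequentially. Avoid mCherry, which tends to aggregate and accumulate in lysosomes.

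Start with a 60x or 63x high-aperture objective, emission at about 525 to 560 nm, low power and a small stack every 15 to 30 seconds. Transport within the cilium needs a single plane at several frames per second. Amphid cilia lie well clear of the gut, while phasmids let you fit soma and cilium into one small field.

Check both strains by dye filling and a relevant sensory assay, and image untagged animals at identical settings. If the signal is still too weak, tandem split GFP gives amplification and cell specificity, though the bulkier tag needs revalidating.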